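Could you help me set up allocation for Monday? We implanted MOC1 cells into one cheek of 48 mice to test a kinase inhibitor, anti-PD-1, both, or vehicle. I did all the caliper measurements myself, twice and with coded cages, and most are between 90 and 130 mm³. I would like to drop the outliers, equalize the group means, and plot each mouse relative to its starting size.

Book a CT session before Monday. Your calipers also catch normal muscle, so some of those mice may have hardly any tumor, however consistently you measured. Use automated mirror-image subtraction to obtain each implanted cheek's excess volume. Include a few tumor-free animals to find the detection limit, especially as experience with this approach is limited. Rank the mice clearly above it, randomize in consecutive fours, and rescan for your growth plots. If you cannot scan, keep the outliers, randomize everyone on Monday, and compare later absolute volumes without dividing by starting size.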